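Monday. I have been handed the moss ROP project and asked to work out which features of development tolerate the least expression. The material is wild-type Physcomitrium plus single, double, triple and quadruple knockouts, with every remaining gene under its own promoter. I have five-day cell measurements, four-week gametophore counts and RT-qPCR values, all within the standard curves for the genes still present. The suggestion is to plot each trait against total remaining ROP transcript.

Do I need anything more elaborate? If expression came from XVE/LexA rescue, I would want tightly spaced estradiol doses below 1 nM and a 1 µM check, since development can change over tiny steps that RT-qPCR cannot resolve. But these plants use their native promoters, and their transcripts are measurable. There is no inducer window for me to miss. I will sum the remaining transcripts in each genotype, divide by the wild-type family total, and plot the traits as suggested, noting which ones fail first as the total falls.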